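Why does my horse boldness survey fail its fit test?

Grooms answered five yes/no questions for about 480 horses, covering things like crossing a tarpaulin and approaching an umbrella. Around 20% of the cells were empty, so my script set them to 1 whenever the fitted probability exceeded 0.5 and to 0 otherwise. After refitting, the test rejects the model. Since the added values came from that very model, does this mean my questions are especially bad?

Your questions may be fine. A Rasch model expects some surprising answers, and your cutoff never supplies any. Each added value is dictated by the existing ones, a pattern that a second fit cannot absorb. The Q1 test will often reject a true model after this treatment, even when cells went missing completely at random.

Go back to the raw file and use marginal maximum likelihood, which needs no filling. Take your difficulties from that fit and calculate scalability H pairwise. False rejections should be much nearer nominal, though still a bit high. Confirm fit using horses with no empty cells, whose parameter estimates may nevertheless be biased.

If you must fill cells, replace the cutoff with `rbinom(1, 1, plogis(theta - delta))` in R, where theta is boldness and delta is difficulty. Apply it only to horses with three or more answers.

The effect's size is poorly established across surveys. Before rewriting questions, generate data from your model, blank 20% both evenly and mostly among timid horses, and compare your script's results with those from the intact data.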